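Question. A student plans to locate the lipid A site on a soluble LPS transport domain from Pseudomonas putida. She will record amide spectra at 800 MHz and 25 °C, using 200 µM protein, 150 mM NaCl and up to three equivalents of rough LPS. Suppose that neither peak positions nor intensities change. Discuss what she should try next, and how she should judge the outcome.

Model answer. The experiment relies on a poorly soluble molecule reaching a dissolved protein. In fast exchange, the shift is proportional to [L]/(Kd + [L]), where [L] counts only free, accessible ligand. Whenever much of the added material is unavailable, calculated equivalents exaggerate occupancy, and real binding can go unseen.

Rough LPS may be behaving this way, in which case she risks discarding a functional domain. It can fail with E. coli transport proteins even when detergent is present. That evidence is thin and comes from one system, so for Pseudomonas this is a suspicion to be tested.

She should repeat the titration with smooth LPS, purified of protein, nucleic acid and capsular polysaccharide. Although the site recognises lipid A, the hydrophilic O-antigen is useful because it improves dispersal. Working by mass, since chain lengths vary, she should begin near 0.1 mg/mL in matched, detergent-free buffer. If intensities hold, she should advance to about 0.8 mg/mL, or towards 2 mg/mL if shifts are weak.

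Small shifts that cluster on the structure would locate a binding region and expose the first result as a false negative, even without saturation. General fading needs a different reading. Some proteins show it at 0.2–0.5 mg/mL, probably because they attach to slowly tumbling micelles, and she could then report a binding domain but no site.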